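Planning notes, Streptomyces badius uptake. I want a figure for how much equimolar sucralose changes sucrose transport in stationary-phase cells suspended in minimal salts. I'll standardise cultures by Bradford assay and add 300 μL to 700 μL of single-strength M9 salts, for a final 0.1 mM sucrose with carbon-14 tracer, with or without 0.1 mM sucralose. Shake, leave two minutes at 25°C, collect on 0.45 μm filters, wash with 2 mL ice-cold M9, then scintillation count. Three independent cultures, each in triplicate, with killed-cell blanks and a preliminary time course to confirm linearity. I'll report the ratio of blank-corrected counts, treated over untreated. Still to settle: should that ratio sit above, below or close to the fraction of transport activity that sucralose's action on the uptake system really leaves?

The ratio should sit close to the true fraction of transport activity remaining. Could the added sucralose depress uptake osmotically? It contributes only 0.1 mOsm/L to a medium of roughly 200 mOsm/L or more, a change of about 0.05%, which is far too small to shock the cells. Both arms share the same cell input, tracer specific activity, timing and wash, so these cancel in the ratio. Killed-cell blanks remove binding to cells and filters, and the time course will check that two-minute counts represent rates. I'll proceed as planned, average the triplicates within each culture, and report the mean and spread of the three ratios, specifying 0.1 mM of each sugar.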